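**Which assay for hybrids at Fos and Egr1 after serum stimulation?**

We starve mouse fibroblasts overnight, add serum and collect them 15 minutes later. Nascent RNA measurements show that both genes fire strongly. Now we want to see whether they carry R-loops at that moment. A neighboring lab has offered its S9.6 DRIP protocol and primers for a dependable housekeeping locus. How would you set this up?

I would make R-ChIP the main readout, meaning that you crosslink tagged RNase H1 to its binding sites inside cells and pull it down. DRIP requires hybrids to persist through DNA isolation and digestion without fixation. At genes that have only just fired, it can come up empty, most likely because those hybrids are unstable. Your neighbor's housekeeping locus could work perfectly and give no warning.

Prepare cells with inducible, nuclear FLAG-tagged RNase H1 and matching empty-vector cells. Take starved and stimulated dishes of each. Above all, fix on the dish before scraping, starting with 1% formaldehyde for 10 minutes. Quench with glycine, lyse, sonicate and keep 2% as input. Immunoprecipitate FLAG, wash, undo the crosslinks and run qPCR. Percent input is roughly 2 × 2^(Ct_input − Ct_IP).

A convincing signal rises with serum and beats both an intergenic amplicon and stimulated empty-vector cells, which reveal transcription-related background.

Remember that binding is a proxy, and extra active enzyme can erase some hybrids. This advice extrapolates from limited yeast evidence, so process parallel dishes by DRIP to check it.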